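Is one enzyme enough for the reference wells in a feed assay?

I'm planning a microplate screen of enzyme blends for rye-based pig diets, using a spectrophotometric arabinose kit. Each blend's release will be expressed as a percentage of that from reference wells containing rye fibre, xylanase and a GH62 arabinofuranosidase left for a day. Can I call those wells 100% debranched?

No. Use complete acid hydrolysis for your total, because a low reference would flatter every blend.

With short fragments of alkali-treated grass xylan, a day isn't enough for at least one GH62 to remove single α-1,3-arabinoses from consecutive xyloses, although it clears isolated ones. There is a GH51 that takes off both. That hasn't been established for intact or esterified rye fibre, but it is good reason to test. Rye also has doubly substituted xyloses, so allow for incomplete debranching with either enzyme.

Divide your xylanase-treated fibre among GH62 wells, GH51 wells and wells with no further enzyme. Use 2 μM enzyme for 24 h at 21 °C and subtract the blank.

Labs disagree on this behaviour, so also run known fragments with isolated or adjacent arabinoses, including some as close to your rye material as possible. Your kit can't tell which fragment supplied the sugar, so give each its own wells. Extra release by GH51 from rye doesn't by itself demonstrate adjacent arabinoses.

Keep both enzymes as benchmarks, and score the blends against the acid total.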